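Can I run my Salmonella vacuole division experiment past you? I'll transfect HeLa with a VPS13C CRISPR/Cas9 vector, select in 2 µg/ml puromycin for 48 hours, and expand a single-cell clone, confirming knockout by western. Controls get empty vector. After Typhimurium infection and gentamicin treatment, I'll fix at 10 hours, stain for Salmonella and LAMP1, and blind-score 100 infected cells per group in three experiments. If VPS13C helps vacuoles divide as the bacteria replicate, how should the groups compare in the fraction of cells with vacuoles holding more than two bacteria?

A Salmonella cell entering HeLa spends its first hour or so in a maturing vacuole that acquires LAMP1, while gentamicin kills the bacteria left outside. After a lag of roughly three to four hours it begins to replicate, and the vacuole normally divides with it, leaving one or two bacteria per compartment. By 10 hours there has been time for several doublings, enough for failed division to leave three or more within one membrane. Fixation therefore captures the state of interest, and the host's puromycin exposure ended weeks earlier.

Some bacteria instead escape and multiply rapidly in the cytosol, where clusters could be mistaken for crowded vacuoles. These lack a surrounding LAMP1 outline, so counting only bacteria within a shared outline should keep that error small.

The host also descends from one edited cell, and could carry an off-target mutation or an inherited trafficking quirk that the western would not reveal. HeLa clones can differ in bacterial uptake and growth, but scoring only infected cells removes much of the uptake difference. To hide a division defect, the clone would have to compensate for it or restrict replication so much that few bacteria divided twice. To mimic one, it would have to change how bacteria are packaged, or carry many more of them. These are possible but not the likeliest outcomes, and bacterial counts from the same images would expose large growth differences. Restoring VPS13C or testing an independent clone would secure the attribution.

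If VPS13C helps vacuoles divide, the knockout should show a higher fraction of infected cells with LAMP1-positive vacuoles holding more than two bacteria. Empty-vector controls should mostly show individually wrapped bacteria or pairs. The size of the gap will depend on how much division continues without VPS13C, and total bacteria per cell need not increase.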